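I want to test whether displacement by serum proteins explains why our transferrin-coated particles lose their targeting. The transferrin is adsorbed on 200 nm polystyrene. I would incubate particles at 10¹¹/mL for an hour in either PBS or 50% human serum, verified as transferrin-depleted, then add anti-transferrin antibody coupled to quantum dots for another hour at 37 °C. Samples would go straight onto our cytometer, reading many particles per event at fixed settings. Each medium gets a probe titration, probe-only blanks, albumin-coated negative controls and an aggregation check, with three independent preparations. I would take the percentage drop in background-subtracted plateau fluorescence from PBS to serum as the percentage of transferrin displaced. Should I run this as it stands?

For the percentage drop to equal the percentage displaced, fluorescence per remaining transferrin molecule has to be the same in PBS and serum.

Competition from serum transferrin is dealt with by the verified depletion. Displaced transferrin could soak up some probe, but titrating to a true plateau overcomes that. The albumin-coated particles cover nonspecific binding, and I am checking aggregation. Reading many particles per event requires equal particle concentrations, which I have by design.

I am still assuming that a quantum dot is equally bright in both media. Its emission depends on its surface chemistry, and mine would spend an hour at 37 °C among serum proteins and thiols, then be read in that serum. Subtracting a probe-only blank removes an offset, but does not correct a change in the brightness of bound dots. If serum dimmed them by 30%, I would report 30% displacement with nothing displaced. The blanks might hint at this, and I could calibrate it.

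Would calibration be enough, though? The antibody also has to reach the transferrin. Serum proteins could adsorb over and between transferrin molecules that remain attached, blocking a bulky antibody–dot conjugate. Extra probe cannot saturate a buried site, so the plateau would fall, and none of my controls would say why. Burial would also block the transferrin receptor, making it the main rival explanation for the lost targeting. Even with perfectly stable dots, I would expect a drop under either hypothesis.

I therefore need to measure where the transferrin physically ends up. A 200 nm sphere holds roughly a few thousand molecules in a monolayer, so 10¹¹ particles would carry up to tens of micrograms, ample for a blot.

I won't run this as it stands. I will keep the incubations, separate particles from medium with identical washes, and quantify transferrin in both fractions by denaturing immunoblot, which removes both burial and dot brightness from the measurement. I will prepare standards in the matching medium and check that bound and released transferrin add up to the input.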